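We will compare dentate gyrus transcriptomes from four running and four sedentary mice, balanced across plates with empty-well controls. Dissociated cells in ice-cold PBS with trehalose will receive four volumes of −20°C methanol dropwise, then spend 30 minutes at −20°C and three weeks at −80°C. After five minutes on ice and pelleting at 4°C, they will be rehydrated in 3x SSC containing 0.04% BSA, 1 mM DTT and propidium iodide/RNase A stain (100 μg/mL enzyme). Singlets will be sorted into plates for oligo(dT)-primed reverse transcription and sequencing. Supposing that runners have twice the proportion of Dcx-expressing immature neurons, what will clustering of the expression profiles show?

Clustering can reveal a change in immature neurons only if their mRNA reaches reverse transcription in a usable form. Cold methanol fixation and frozen storage generally preserve it, but methanol also permeabilises membranes, so proteins in the rehydration buffer can reach the cytoplasm. Here that buffer contains RNase A at 100 μg/mL. The enzyme is included in DNA-content stains precisely to remove RNA from alcohol-fixed cells, because propidium iodide binds both nucleic acids.

The question is whether the other conditions could restrain it sufficiently. Cold slows RNase A, but this is an enormous dose compared with the traces that spoil RNA preparations, and exposure continues through staining and sorting. The salt in 3x SSC favours protection of double-stranded RNA while leaving single-stranded regions susceptible. DTT at 1 mM will not reliably disable the folded enzyme, and neither BSA nor trehalose is an effective inhibitor. Poly(A) tails may survive because RNase A cuts after pyrimidines, but they will be severed from the sequences that identify genes. Enzyme carried into the wells can continue digestion after lysis.

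The sort may nevertheless look excellent, with a sharp DNA peak and clean singlets. Balancing plates cannot compensate for destruction in both groups, and the empty wells will simply show how close the cells are to background.

Clustering will therefore not recover the twofold difference. Most wells should yield very little cDNA and few mapped genes, and any remaining clusters will mainly reflect depth, contamination or plate effects, without a reliable Dcx population. RNase A should be omitted, an RNase inhibitor added, and singlets selected using scatter and a DNA-selective dye such as DAPI. After a pilot plate confirms library quality, the expected result is a shared immature neuron cluster containing roughly twice the fraction of cells in runners, provided recovery is similar.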